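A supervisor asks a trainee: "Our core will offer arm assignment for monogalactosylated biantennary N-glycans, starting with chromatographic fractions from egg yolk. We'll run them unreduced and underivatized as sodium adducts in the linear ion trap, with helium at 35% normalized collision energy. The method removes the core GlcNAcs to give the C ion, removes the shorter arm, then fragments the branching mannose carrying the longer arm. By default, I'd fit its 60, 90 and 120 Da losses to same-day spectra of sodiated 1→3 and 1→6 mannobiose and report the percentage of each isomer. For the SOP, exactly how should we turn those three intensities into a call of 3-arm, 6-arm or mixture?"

I need the three losses to come from a mannose carrying only the galactosylated arm. The underlying rule is sound: a sodiated reducing hexose linked at position 6 gives losses of 60, 90 and 120, whereas one linked at position 3 gives mainly 90. A C ion provides that reducing end, and same-day standards take care of instrument drift.

But what have I actually isolated? The parent is near m/z 1501 and the C ion near 1095. Removing the short arm, GlcNAc-Man, takes off 365 and gives 730. Removing Gal-GlcNAc from the long arm also takes off 365, leaving a mannose still substituted at both positions. Without methylation, there is no mass scar to tell me which bond broke. Likewise, with an unlabeled reducing end, terminal and core GlcNAc losses can have the same mass. My final precursor can thus contain several structures even when the glycan is pure.

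Could that contribution be a constant background? I can't assume so. Substituents at position 3 are eliminated more readily than those at position 6, so the isomers probably reach the selected ion with different yields. The larger fragment also coordinates sodium differently from mannobiose, and equal normalized collision energy does not give equal branching ratios. A good disaccharide fit could therefore report a pure isomer as a mixture.

I would write no mannobiose conversion into the SOP. I'd run independently assigned 3-arm and 6-arm glycans and known blends through the identical sequence, normalize the three intensities to their sum, and build an empirical calibration with prediction limits, verified on blinded blends. A fraction would be called 3-arm or 6-arm when its interval includes only that pure endpoint, with the minor-isomer detection limit stated, and a mixture when it excludes both. Anything compatible with both, or off the calibration, stays unassigned. Until those standards show that the intensities separate the isomers, the risk of false mixtures is too high to report calls or percentages.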